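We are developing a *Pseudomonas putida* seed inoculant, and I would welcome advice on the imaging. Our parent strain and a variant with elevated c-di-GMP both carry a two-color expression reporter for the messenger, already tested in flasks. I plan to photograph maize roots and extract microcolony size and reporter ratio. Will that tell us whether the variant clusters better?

Add separate seedlings inoculated with each strain carrying just constitutive GFP, at equal doses and times, and take all sizes and counts from those. Your variant expresses more reporter, which might disrupt its clustering on roots even though flasks look fine.

Compare microcolony area, number and compactness between labels, variant first. Accept a strain's reporter ratio only if its versions match. If they differ, neither size nor c-di-GMP from its reporter images is dependable. The evidence for this risk is slim and comes from another host, so your reporter may well pass.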